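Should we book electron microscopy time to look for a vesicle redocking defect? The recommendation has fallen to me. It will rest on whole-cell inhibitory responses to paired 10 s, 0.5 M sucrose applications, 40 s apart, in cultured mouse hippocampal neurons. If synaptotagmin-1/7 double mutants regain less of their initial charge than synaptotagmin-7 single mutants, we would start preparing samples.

The booking depends on whether that gap reflects vesicles. In both mutant cultures, pipette-to-cell resistance rises about twofold between applications. That should shrink second responses, especially large ones, so matching rises won't guarantee matching bias.

I need resistance before each application: a 5 mV step divided by peak capacitive current, after cancelling pipette capacitance. Current times uncompensated resistance then gives the voltage error. Unless that is negligible beside the driving force, my ratios are only rough comparisons. I'll recommend booking on an uncorrected gap only if errors are negligible, or both rises and errors match across genotypes.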